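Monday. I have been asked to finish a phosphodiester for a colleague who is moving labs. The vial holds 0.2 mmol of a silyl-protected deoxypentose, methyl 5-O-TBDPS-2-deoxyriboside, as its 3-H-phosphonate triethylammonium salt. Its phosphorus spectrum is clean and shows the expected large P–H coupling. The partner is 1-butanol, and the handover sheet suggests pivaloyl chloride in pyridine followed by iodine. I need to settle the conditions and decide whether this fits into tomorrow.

A silylated deoxysugar makes me pause over the solvent. When such a sugar carries its H-phosphonate on the anomeric position, activation creates a good leaving group there, and pyridine can displace it to give an N-glycosyl pyridinium salt. That would call for 2,6-lutidine in both stages and about a day of coupling.

But my phosphorus is on O-3, and the anomeric position is capped as a methyl glycoside. C-3 is an ordinary secondary carbon with no adjacent ring oxygen to help the group leave. This is essentially a nucleoside 3′-H-phosphonate coupling, so I will use pyridine as the sheet says.

1. Tonight I will co-evaporate the salt with dry pyridine and leave it under vacuum, since moisture wastes activator.
2. Tomorrow I will dissolve it in about 2 mL of dry pyridine under argon and add three equivalents of dry butanol. The alcohol goes in first so that it can trap the mixed anhydride as it forms.
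3. I will add about three equivalents of pivaloyl chloride dropwise at room temperature.
4. After five to ten minutes, I will check an aliquot by ³¹P NMR. The H-phosphonate diester may give two close signals, because phosphorus is now a stereocentre.
5. Once the monoester is gone, I will add 1.5 equivalents of iodine in 98:2 pyridine/water, stir for 15–30 minutes and confirm that the P–H coupling has disappeared.
6. I will remove excess iodine with thiosulfate, extract into chloroform, wash with triethylammonium bicarbonate and concentrate, using toluene to chase off the pyridine.
7. I will run a silica column with a methanol gradient in chloroform containing 1% triethylamine, then wash the product with buffer again to obtain the triethylammonium salt.
8. Finally, I will record proton, phosphorus and mass spectra.

The reaction and work-up should fit into the morning, leaving the afternoon for the column.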